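An estradiol-inducible gene is meant to let plant biologists turn on auxin production at will. From my reading, though, it can make enough hormone without inducer to promote callus growth. Using uninduced cells as the zero then hides the gene's benefit.

Protein chemists have a similar difficulty when they block a binding surface with a tethered copy of its contact motif. A control tail, mutated so that it shouldn't bind, can still inhibit fully, probably because tethering keeps it so concentrated. Both controls apparently retain a little activity in circumstances where a little is plenty.

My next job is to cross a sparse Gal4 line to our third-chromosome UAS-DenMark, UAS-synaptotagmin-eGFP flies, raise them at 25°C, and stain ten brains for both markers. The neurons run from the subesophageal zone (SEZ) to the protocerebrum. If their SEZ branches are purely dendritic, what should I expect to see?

I want to answer "red only", but that takes an unactivated transgene for an absent one, and staining can reveal even slight expression. Cells without Gal4 are my uninduced cultures, and the antibody would make the remainder count, much as the tether seems to. So I might see green too, and wrongly infer local output.

This particular reporter can label the SEZ aberrantly under unrelated drivers, probably independently of Gal4. I can't predict how brightly, as the evidence is qualitative, but it could recur in all ten brains.

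I'll cross the same stock to Gal4-free flies and stain and image both sets together, identically. I'll withhold any claim of local output unless puncta clearly exceed those controls and follow branches traced with a membrane marker.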